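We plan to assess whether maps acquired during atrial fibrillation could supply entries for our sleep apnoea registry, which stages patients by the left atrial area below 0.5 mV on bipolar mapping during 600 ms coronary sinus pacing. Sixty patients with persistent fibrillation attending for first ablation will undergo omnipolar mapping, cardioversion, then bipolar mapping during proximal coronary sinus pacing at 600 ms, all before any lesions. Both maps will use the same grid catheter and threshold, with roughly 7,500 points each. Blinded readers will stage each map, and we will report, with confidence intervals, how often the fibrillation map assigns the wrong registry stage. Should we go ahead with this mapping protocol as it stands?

Your maps register electrogram amplitude, and a value below 0.5 mV can arise from several things besides diseased myocardium. During fibrillation, wavefront collision and incomplete recovery reduce voltage in tissue that looks healthy when paced. Omnipolar processing tends to push the other way, since it recovers amplitude that a bipole loses when a wavefront crosses it sideways. Changing rhythm and method together would matter if you wanted to separate their effects or measure fibrosis. You are asking whether one map can stand in for the other, however, so both effects belong in the disagreement you are measuring, and your paced map follows the registry's own definition.

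Poor contact also produces low voltage, and interpolation across sparse points can enlarge an apparent patch. Using the same grid catheter with roughly 7,500 points per map makes a large sampling imbalance unlikely, and the remaining contact error is part of what real registry entries would contain. Ablation injury cannot contribute because both maps precede any lesions, while blinding prevents one stage from influencing the other.

The fixed order deserves thought, since the reference map always follows cardioversion. Atrial stunning is chiefly mechanical, although some electrical recovery may still be under way. Even so, a patient arriving in persistent fibrillation would need cardioversion to obtain an ordinary paced registry map, so your sequence reproduces the entry you would be replacing. A few patients may not hold an organised rhythm long enough for mapping, but they would lack a conventional entry too.

With sixty pairs, the 95% interval on the misclassification rate will be about ten percentage points either side if the rate is 20%, and about thirteen at worst. That is enough to expose a poor substitute, and your intervals will show if the result is borderline.

I see little risk of this design giving a misleading answer about registry staging in these patients. Go ahead as it stands.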